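It is easy to read a passing antibiotic disc test as proof of susceptibility. However, resistant *Staphylococcus pettenkoferi* can meet the cutoff used for its genus. This species probably starts with such wide zones of inhibited growth that even a shrunken zone looks acceptable.

Clear agar around a swimming *Bradyrhizobium* colony is similarly deceptive. Extrapolating from the cloudiness of broth can undercount its cells a hundredfold, possibly because hazy agar conceals them and some swim ahead. In each case, a rule brings along the typical values of the population for which it was made.

**Worked case**

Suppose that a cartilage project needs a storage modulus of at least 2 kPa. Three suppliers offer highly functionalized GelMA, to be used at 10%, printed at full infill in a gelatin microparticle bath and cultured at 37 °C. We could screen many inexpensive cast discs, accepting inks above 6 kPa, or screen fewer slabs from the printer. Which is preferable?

The 6 kPa threshold is the borrowed cutoff, and castings, like broth, supply the expectations. It allows for only a threefold loss, so it will pass inks whose prints are much too soft. Extra cast replicates cannot expose that error.

Screen the slabs. Bath printing can reduce the modulus more than 16-fold, outweighing differences between suppliers. The likely reason is that entrapped particles melt and leave pores. A 6 kPa casting thus suggests only 0.3–0.4 kPa in print, although the factor has a narrow evidence base. Make about three independent batches per ink, remove the bath, and test 8 mm punches at 37 °C beside matching castings. Apply the 2 kPa requirement directly to the prints.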